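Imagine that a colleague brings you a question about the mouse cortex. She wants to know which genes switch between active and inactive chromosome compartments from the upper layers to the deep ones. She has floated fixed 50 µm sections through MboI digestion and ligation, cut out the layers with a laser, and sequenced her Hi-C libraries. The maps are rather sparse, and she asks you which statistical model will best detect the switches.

Fifty micrometers is the number that should catch your ear. That is about five times too thick for dependable MboI digestion. Uncut chromatin makes no junctions, so her sparse maps may reflect failed chemistry, which no model will repair.

Have her digest spare sections at 10, 25 and 50 µm and run a gel. She wants a downward smear after cutting and a crisp, high band after ligation. Could she use micrococcal nuclease for this? No, because it digests thick tissue perfectly well. Its smaller size may explain that, although the idea is untested. The cutoff itself comes from liver, which is another reason to check.

She should expect to remake the libraries at 8–10 µm, which does work in cortex. She will object that the sections will disintegrate. Tell her to get the strength from fixing in 1% paraformaldehyde for four hours at 17°C, and to keep the full hour in 1.2% SDS at 65°C. She should also count two nuclear profiles as one cell. Once those libraries pass, you can discuss compartments.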